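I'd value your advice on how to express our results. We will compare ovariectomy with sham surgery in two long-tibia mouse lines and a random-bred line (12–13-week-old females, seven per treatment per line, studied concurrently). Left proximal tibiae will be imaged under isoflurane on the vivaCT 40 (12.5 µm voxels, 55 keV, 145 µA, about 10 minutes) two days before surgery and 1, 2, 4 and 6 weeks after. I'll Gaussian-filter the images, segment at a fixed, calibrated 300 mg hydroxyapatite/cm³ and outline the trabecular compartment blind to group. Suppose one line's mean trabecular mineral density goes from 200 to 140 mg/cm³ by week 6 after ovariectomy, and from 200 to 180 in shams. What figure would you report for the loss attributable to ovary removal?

The ovariectomized mice lose 60 mg/cm³, or 30% of baseline, but the shams lose 20 mg/cm³, or 10%, with their ovaries intact. That sham decline is your best estimate of what would have happened anyway, and it's plausible, since trabecular bone in the proximal tibia often starts declining in female mice at about this age.

Could the repeated X-rays distort the comparison? Scans like these deliver very roughly half a gray to a gray each, and four precede the final measurement, so they might contribute some of that decline. But both groups get the same scans and anesthesia, so the shared effect drops out on subtraction. To change the answer, radiation would have to affect ovariectomized bone very differently from sham bone. With aging, surgery and scanning together costing the shams only 20 mg/cm³, I'd expect any such difference to be small beside the gap between your groups, and I wouldn't adjust for it.

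The baselines are equal, so the arithmetic is simple: 60 minus 20 leaves 40 mg/cm³. Dividing by the week 6 sham value would give 22%, which describes how far below the shams they finish, but for loss over time I'd use the starting value as the denominator. Since each mouse has its own baseline, get the confidence interval from the individual changes, with seven animals per group, or from a mixed model across all five scans. The line-by-treatment-by-time term in that model will test whether the lines respond differently.

For this line, I'd show both groups' trajectories and report a loss attributable to ovariectomy of 40 mg/cm³ over six weeks, or 20% of baseline density.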